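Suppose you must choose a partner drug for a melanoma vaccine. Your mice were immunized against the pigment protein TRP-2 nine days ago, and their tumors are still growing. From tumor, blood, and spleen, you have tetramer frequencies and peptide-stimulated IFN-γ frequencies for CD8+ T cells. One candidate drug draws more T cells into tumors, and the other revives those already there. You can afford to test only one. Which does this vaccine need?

Before blaming recruitment, check your count. Freshly primed, self-reactive cells in tumors can fail to bind tetramer yet still make some IFN-γ with abundant peptide. Impaired cells then look like absent cells.

So subtract backgrounds and divide the tetramer percentage by the IFN-γ percentage. A result below one in tumor, but near one in blood, suggests undercounting. The evidence is narrow, so check your own mice, and never call the inverse a functional fraction. If responders are plentiful but trail spleen in peptide sensitivity, cytokine per cell, and degranulation, favor reviving them.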